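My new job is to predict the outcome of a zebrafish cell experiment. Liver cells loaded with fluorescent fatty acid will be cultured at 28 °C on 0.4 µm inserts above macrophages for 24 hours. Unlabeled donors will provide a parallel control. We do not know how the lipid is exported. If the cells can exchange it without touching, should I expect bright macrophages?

Macrophage autofluorescence is the obvious concern, but the unlabeled-donor wells will let me subtract it. Less obviously, I am assuming that anything exported can pass through what lies between source and detector. Where passage is restricted, the reading falls short, sometimes all the way to zero. Faint gene expression in an intact embryonic mouse jaw can go unseen although sections reveal it, possibly because the probes penetrate poorly.

For me, the restriction would be the pores. Albumin-bound fatty acids and exosomes should pass, while larger vesicles and budded droplets may not. I could therefore get bright, dim or blank macrophages despite real contact-free transfer, and a blank would tempt me to declare contact essential.

A 0.4 µm insert can miss transfer that conditioned medium detects. The evidence is thin and comes from other cells, so I need the comparison in ours. Alongside the inserts, I will condition dye-free medium with labeled, washed donors for 24 hours, remove cells at 300 × g for five minutes, and keep floating lipid. I will apply 500 µL per well, fresh and unfiltered, and image at 6 and 24 hours. If the medium labels macrophages and the inserts do not, I will conclude that contact is unnecessary and search that medium for large particles.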